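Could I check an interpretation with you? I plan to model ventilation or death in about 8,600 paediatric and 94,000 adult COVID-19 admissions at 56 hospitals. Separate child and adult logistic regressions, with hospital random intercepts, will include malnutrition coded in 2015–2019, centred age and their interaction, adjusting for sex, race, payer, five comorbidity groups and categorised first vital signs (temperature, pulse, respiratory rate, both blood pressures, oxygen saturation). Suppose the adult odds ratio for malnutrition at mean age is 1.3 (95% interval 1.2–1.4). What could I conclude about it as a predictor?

The obvious reading is that earlier malnutrition predicts a worse outcome in adults, with about 30% higher odds of ventilation or death at the mean age, given the same covariates and hospital.

What gives me a moment's pause is the overlap among the predictors. Systolic and diastolic pressure move together, as do respiratory rate and saturation, and malnutrition goes with age and chronic illness. Could that make the estimate unstable? Correlation among the vital signs mainly blurs their own coefficients. To hurt yours, malnutrition itself would have to be largely predictable from the other variables, which is unlikely for a diagnosis coded in earlier years. Centring age also reduces the overlap with the interaction term. Most decisively, collinearity does its damage by enlarging standard errors, and whatever enlargement occurred is already in your interval. With 94,000 admissions, that interval is still only 1.2–1.4, so there is no precision problem to fix.

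The straightforward reading holds. You can say that a history of coded malnutrition is a modest, independent predictor of ventilation or death among adults admitted with COVID-19, adding information beyond demographics, comorbidities and presenting vital signs. Report it as roughly 20–40% higher odds at the mean adult age, use the interaction to give the odds ratios at other ages, and let the paediatric model speak for children.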